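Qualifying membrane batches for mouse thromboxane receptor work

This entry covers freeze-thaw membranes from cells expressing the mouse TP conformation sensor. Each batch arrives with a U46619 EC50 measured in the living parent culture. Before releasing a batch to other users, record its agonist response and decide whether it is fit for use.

1. Allow for a membrane EC50 about 10 to 30 times the culture's value. Prostanoid receptors often bind ligands more weakly after disruption, even with an unamplified sensor and unchanged buffer. Demanding the original potency could make you discard good material.
2. Prepare U46619 at 0.3, 1, 3, 10, 30, 100, 300 and 1,000 times the culture's EC50, within its solubility. This captures an unshifted curve and still reaches about 97% of maximum after a 30-fold shift.
3. Test living cells in parallel. Findings vary among laboratories, and the expected factor rests on one group's HEK293-derived preparations, so it needs verifying for this construct.
4. Confirm that each curve flattens before normalizing. Treating a submaximal response as 100% understates the EC50.
5. Examine raw baselines and amplitudes. A flat trace might reflect a sensor that is already active, which extra agonist would not fix.
6. Write both EC50 values on the batch record, each with its preparation. Later users need the membrane value to choose their doses.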